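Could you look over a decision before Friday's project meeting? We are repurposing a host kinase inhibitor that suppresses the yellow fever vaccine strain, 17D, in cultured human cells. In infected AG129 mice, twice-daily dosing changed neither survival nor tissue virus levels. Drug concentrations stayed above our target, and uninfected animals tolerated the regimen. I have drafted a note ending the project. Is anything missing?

The standard rule is to drop a compound that fails despite good exposure, but that assumes the animal has everything the drug needs. AG129 mice have no receptors for type I or type II interferon. Your inhibitor acts through the host and could rely on those signals, even if its kinase has no known link to them.

Before sending the note, grow bone marrow macrophages from AG129 and wild-type mice. Infect them side by side, apply vehicle or nontoxic inhibitor concentrations, and measure viral RNA and infectious titer. Make sure the wild-type controls yield enough virus to show a drop. For each genotype, compute log10(vehicle titer / treated titer), then test the genotype-by-treatment interaction.

Inhibition in both supports your note. Inhibition in neither suggests an effect confined to other cell types. Inhibition in wild-type cells alone makes the mouse result inconclusive. In that event, use receptor blockade to separate interferon dependence from strain background, and look for efficacy in primary human cells. That pattern would earn the compound more testing, though not advancement.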